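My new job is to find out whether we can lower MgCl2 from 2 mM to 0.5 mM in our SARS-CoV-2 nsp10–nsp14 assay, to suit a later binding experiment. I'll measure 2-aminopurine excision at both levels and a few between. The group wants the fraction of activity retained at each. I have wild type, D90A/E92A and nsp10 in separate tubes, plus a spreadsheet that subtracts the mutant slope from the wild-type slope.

That spreadsheet assumes the mutant contributes nothing, and I don't know that about ours. Some labs get no detectable cleavage by FRET or gels, yet there is at least one preparation that lags and then slowly brightens this kind of RNA when given nsp10. If ours does so, I'd be taking real activity out of both halves of my ratio, with no assurance that the errors cancel.

So each magnesium level needs a protein-free well. It also needs nsp10 by itself, mutant by itself and both complexes, with protein amounts matched. I'll leave the reader going long after wild type finishes, or I could miss a late rise.

Should a single protein give about as much signal as the mutant pair, I'll suspect RNase and clean it up. Should only the pair respond, I'll note nsp10-dependent activity. That could still be wild type from a shared column, so I'd need a fresh prep on unexposed equipment before naming the mutant as its source.

I'm changing the spreadsheet to subtract the protein-free slopes, then dividing each corrected wild-type rate by the one at 2 mM.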